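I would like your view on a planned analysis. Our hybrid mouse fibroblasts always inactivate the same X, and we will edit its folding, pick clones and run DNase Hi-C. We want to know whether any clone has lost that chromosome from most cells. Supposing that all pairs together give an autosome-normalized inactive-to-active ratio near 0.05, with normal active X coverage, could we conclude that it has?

You are reading quantity from a signal that structure also influences, which can create differences between equal amounts. Wheat leaves, for instance, can look wetter on their lower face by infrared reflectance, probably for structural reasons.

Your version is that within-chromosome pairs inflate the inactive X by up to about a fifth, probably through folding. Edited clones can exceed their parent, so testing for modest gains requires between-chromosome pairs. That inflation may well be present here, but it would need to be both enormous and reversed to turn 1 into 0.05.

So yes, you could conclude that most cells have lost it. Keep all pairs, assign ends by their variants, normalize to the balanced autosomes as planned, and score ratios near zero as loss.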